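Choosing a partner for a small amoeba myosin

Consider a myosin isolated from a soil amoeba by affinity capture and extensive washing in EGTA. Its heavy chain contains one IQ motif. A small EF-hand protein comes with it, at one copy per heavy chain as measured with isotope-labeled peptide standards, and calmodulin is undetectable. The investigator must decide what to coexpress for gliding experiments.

Washed preparations can mislead when a neck has several motifs. A tight partner remains on one site while calmodulin washes off its neighbors, and adding the survivor in excess can then slow the motor. Such cases call for a parallel calcium pulldown and add-back titrations.

Here the neck has only one site, and the recovered protein already fills it. There is no neighboring position from which a weaker partner could have escaped. The investigator should coexpress the heavy chain with the identified protein, purify the pair, and measure gliding in ordinary buffer.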